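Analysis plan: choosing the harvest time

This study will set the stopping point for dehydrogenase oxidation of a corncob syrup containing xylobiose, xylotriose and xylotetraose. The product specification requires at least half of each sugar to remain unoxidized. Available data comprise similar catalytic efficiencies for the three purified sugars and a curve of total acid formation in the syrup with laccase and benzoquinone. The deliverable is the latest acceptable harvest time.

Harvest will not be set at 50% total conversion, because longer chains may pass that mark earlier despite similar individual efficiencies. Since evidence for this behavior is narrow, we will test our syrup directly. Every sugar and acid will be quantified by calibrated chromatography during partial conversion in triplicate process runs. For each chain length, we will verify a constant sugar-plus-acid total and plot f = acid/(sugar + acid) against time. Harvest will precede the moment when the fastest sugar reaches f = 0.5, with a margin for replicate uncertainty.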